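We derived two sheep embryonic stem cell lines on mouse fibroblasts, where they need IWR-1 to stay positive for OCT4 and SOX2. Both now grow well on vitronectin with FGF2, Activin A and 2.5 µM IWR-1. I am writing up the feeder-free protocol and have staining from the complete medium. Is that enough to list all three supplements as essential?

Withdraw IWR-1 again, this time on vitronectin, because the requirement may have left with the feeders. Primed bovine embryonic stem cells need this WNT inhibitor on mouse feeders, yet keep OCT4 and SOX2 without it for at least four passages on vitronectin with FGF2 and Activin A. Feeders probably supply the WNT it counters. Results differ between labs, and sheep may differ from cattle, so test both your lines.

Set up four arms: 2.5 µM IWR-1, neither compound, 3 µM of the WNT activator CHIR99021, and both compounds. Run withdrawal on feeders alongside as a positive control for marker loss. After four to five passages, compare growth and staining.

If CHIR99021 alone is the only vitronectin arm to lose markers, your cells remain sensitive to WNT but the culture provides too little to disrupt them. If markers also disappear with neither compound, keep IWR-1 and look for residual feeders or endogenous WNT activity.

Withdraw each growth factor separately before calling it essential. Before dropping IWR-1 permanently, verify long-term stability, karyotype and differentiation capacity without it.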